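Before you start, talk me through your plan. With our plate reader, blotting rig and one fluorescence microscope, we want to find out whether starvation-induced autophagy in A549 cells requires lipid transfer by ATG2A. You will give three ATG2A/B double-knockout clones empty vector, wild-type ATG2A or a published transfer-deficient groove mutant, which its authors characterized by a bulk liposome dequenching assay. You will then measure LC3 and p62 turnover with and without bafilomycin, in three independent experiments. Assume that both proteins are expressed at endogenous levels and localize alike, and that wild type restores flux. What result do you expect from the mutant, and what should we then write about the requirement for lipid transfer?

The plan is to starve each reconstituted clone with and without bafilomycin and compare the bafilomycin-dependent accumulation of LC3-II and p62. That difference reports delivery to lysosomes, which matters because ATG2 knockouts can accumulate lipidated LC3 on stalled structures. The expected result is that the mutant resembles empty vector, with high p62 and little turnover, while wild type restores flux.

Several explanations for that failure can be set aside. Three clones and wild-type rescue dispose of clonal artifacts, the double knockout removes compensation by ATG2B, and matched expression and localization argue against instability or mistargeting.

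The blots, however, would look the same whichever essential function of ATG2A was lost, so attributing the failure to transfer depends on how selective the mutant is. Its characterization rests on dequenching, which registers fluorescent lipids moving apart. In bulk liposomes, that signal depends on the protein binding and bridging membranes as well as carrying lipid, and it can include hemifusion or fusion. A mutant that tethers poorly, or whose rod is distorted by substitutions in the groove, could lose the signal just as one with a blocked channel would. Normal localization does not settle this, since recruitment through one end or a partner can persist without a productive bridge or proper coupling to ATG9A. A single defect of that kind could explain both the liposome and cell results.

Unexpected rescue would also be ambiguous, since activity too weak to register well in liposomes might suffice in cells. Further blots or conventional fluorescence images would not resolve either ambiguity.

The experiment should go ahead, with the claim narrowed. If the mutant fails, the text should read: "A groove mutant reported to be defective in lipid transfer in vitro did not restore starvation-induced flux in A549 cells, despite normal expression and localization, consistent with a requirement for ATG2A-mediated lipid transfer." Transfer is the likeliest explanation, but stating the requirement as demonstrated risks crediting it with a defect in tethering or partner coupling.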